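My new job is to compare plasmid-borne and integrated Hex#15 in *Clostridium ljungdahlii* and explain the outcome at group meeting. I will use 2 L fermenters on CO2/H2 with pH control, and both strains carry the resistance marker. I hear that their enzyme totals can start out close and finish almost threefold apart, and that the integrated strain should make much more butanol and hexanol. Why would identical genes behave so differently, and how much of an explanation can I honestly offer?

A quick result from one early harvest could have me calling unequal producers equivalent. By stationary phase I should expect the plasmid strain's enzymes to drop by over a third, even under selection, while the integrated strain's climb by about half.

The cause of that drop is unknown. If my late-to-early ratio is clearly below one, I'll test for plasmid loss and deletions, but I can't announce either beforehand. Having more enzyme late probably explains the integrated strain's higher output. Still, the burden of the plasmid could depress expression and production separately, so a correlation won't settle it.

Unequal antibiotic exposure is something I can remove. Dosing only the plasmid strain should give a titer gap above tenfold, against roughly five- to eightfold with both dosed.

So I'll run triplicates with antibiotic, gas and pH matched, and measure enzymes in early exponential phase and as each strain reaches its plateau. I'll recommend the strain with the higher final titer and present late enzyme abundance as the likely reason.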